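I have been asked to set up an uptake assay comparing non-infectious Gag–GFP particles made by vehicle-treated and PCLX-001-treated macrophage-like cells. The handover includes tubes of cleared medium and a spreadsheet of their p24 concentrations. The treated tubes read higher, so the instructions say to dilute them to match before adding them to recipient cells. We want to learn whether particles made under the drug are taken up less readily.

Matching p24 only matches particles if the antigen is in particles. With myristoylation inhibited, unassembled Gag apparently leaves cells in soluble form, so total p24 can rise severalfold while particles disappear. I could mistake absent particles for poor uptake.

I will first spin both media through 20% sucrose at roughly 120,000 g for one hour at 4°C and blot equal proportions of the pellets. I will then match inputs by pelleted Gag. If the treated pellet has none detectable, I will report that the uptake comparison cannot be made.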